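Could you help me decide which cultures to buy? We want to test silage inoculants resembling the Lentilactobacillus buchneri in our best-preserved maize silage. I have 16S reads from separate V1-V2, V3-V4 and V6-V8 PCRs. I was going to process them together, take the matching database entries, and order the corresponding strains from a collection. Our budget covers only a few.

Your reads come from three reactions, each with its own amplification preferences. A joint mixture model nevertheless expects a reference to contribute equally wherever it amplifies. It may explain one region's surplus by adding references that amplify only there, while read errors attract near matches. You could end up buying those strains, so settle the shortlist first.

Prepare a database for your primers and read length, tolerating two mismatches per primer. Filter out reads below 0.01% of each region's total and references with perfect primer matches but no reads in that region.

Most importantly, fit the whole community from each region separately as well as from all three together, keeping settings fixed. Within each fit, take all L. buchneri groups, divide their frequencies equally among their members, and normalize to proportions p within the species. Compare exp(−Σ p ln p), the effective candidate count, across the four fits and record every value.

Shortlist from the lowest, but confirm against the other regions and preferably an isolate's full-length Sanger sequence, since narrower need not mean correct. Even a 16S match cannot guarantee similar performance in silage.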